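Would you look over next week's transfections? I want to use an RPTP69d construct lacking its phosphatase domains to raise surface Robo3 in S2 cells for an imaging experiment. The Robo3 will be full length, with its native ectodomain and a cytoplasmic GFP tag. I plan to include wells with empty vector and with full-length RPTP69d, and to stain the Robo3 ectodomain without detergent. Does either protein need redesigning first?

Go ahead with the constructs you have chosen. Binding and the surface response are lost when Robo3's own FNIII domains are exchanged for Frazzled's in an attempt to block cleavage. Your Robo3 keeps those domains. Your deletion is in RPTP69d, which still binds Robo3 and raises its surface level without the phosphatase domains.

Image all wells with identical settings, subtract background, and divide each cell's ectodomain stain by its total GFP. Compare both RPTP69d conditions with empty vector. No redesign is called for, so keep next week's schedule.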